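A biochemist making a protein in red cell precursor lysate naturally assumes that the lysate only makes it. But its enzymes can also attach phosphates, hastening conversion to a protected form in a later degradation assay. The protein then seems less degradable than it is.

Likewise, an aryl azide intended for click chemistry seems inert without its usual partners. Yet at millimolar concentration it can modify a reactive protein cysteine, adding unexpected species to the mass spectrum. In both cases, something brought in for one reaction performs another before anyone measures the product.

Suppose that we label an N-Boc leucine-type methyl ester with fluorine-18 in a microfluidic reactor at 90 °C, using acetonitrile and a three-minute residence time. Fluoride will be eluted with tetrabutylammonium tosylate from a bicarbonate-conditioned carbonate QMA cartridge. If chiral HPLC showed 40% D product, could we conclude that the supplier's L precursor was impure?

That inference treats a reactive step as a faithful carrier of everything except the label. Here the fluoride eluate, like the lysate, brings extra activity with it, in the form of basic anions displaced from the resin. The alpha proton, like the cysteine, probably offers a second target. Any resulting D product would be wrongly blamed on the supplier.

Tyrosine-type N-Boc methyl esters become nearly racemic with either tosylate or hydroxide, and bicarbonate conditioning leaves aqueous tosylate more basic than a water rinse does. For leucine in a flow reactor this is only a suspicion, so analyze the unheated precursor on a chiral method that resolves its racemate. Pure precursor would place the fault in the procedure. In that case, rinse with water only, but put the main effort into protection, which appears to matter more. Try the N-trityl tert-butyl ester, which exceeds 99% enantiomeric excess in the tyrosine series, and measure precursor and product again.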